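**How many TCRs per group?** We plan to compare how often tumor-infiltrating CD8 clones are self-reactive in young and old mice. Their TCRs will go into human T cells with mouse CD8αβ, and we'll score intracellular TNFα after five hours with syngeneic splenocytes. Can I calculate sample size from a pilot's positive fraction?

**Best answer:** Your fraction counts only cells that both recognize something and go on to make a cytokine. Whenever detection needs that much more, some true positives vanish. Antibody staining of the copper pump ATP7A, for instance, needs it concentrated in the Golgi, so normal amounts look absent when dispersed.

Here the extra need is probably stronger stimulation than normal cells supply. Your pilot could underestimate self-reactivity, and more TCRs won't remove that bias.

A TCR with good TNFα responses to tumor can be barely above background on splenocytes, yet clearly positive for the degranulation marker CD107a. Pilot with both, adding anti-CD107a at the start and brefeldin A plus monensin after an hour. Count either marker as positive, never TNFα silence alone as negative, and calculate sample size from that fraction.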